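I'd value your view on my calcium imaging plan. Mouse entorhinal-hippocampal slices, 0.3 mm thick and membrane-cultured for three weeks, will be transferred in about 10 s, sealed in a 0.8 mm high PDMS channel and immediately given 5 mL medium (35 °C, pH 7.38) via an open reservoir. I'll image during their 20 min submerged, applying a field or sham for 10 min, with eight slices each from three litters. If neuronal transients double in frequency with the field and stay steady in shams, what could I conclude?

I first think about what submerged imaging relies on. It is usually done on acute slices with fast, oxygenated perfusion, whereas your cultures have grown at an air interface and will sit in largely still medium. Could sealing them kill cells? The transfer takes seconds, PDMS passes oxygen readily, and cultures cut at 0.3 mm usually thin considerably over three weeks. The distant reservoir supplies little oxygen, so deeper cells may become somewhat hypoxic, but I would not expect substantial death in 20 minutes. Injury large enough to matter should also show as fading activity or rising baseline calcium in the equally confined shams, and their activity stays steady.

I also wonder about warming or electrode products, which shams would not share. These should be small with a modest field and isolated electrodes, and doubling activity by heat would probably take several degrees. A temperature and pH reading with the field on would check this.

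I would conclude that the field acutely increases neuronal calcium transient frequency, about twofold, in these cultures under your submerged conditions. That would not yet distinguish direct neuronal polarisation from network recruitment, or demonstrate lasting plasticity.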